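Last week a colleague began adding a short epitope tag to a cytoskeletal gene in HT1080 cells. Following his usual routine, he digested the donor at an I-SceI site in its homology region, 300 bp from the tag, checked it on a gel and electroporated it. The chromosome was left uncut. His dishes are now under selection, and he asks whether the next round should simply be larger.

A larger round would repeat two weak choices. The more serious is the digest. A clean gel says nothing about what survives delivery, and in these cells pre-cut donor may give roughly a third of the colonies obtainable by intracellular cleavage, possibly with none targeted. He should instead combine 10 micrograms of circular donor with about 13 micrograms of plasmid encoding nuclear-localized I-SceI in 0.8 mL.

The other is spacing. A tag only 300 bp from the break could be missing from most targeted clones. He should shift the site to about 1 kb away, preserving homology on each side.

Neither effect is established across loci, so a pilot should precede expansion. It needs both preparations and an uncut control without nuclease, all brought to equal DNA with empty vector. For each, he should seed about 500 unselected cells to obtain plating efficiency, then divide resistant colonies by the product of that efficiency and the cells plated under selection. Resistance alone does not show targeting, so candidates need both junctions checked and the tag sequenced.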